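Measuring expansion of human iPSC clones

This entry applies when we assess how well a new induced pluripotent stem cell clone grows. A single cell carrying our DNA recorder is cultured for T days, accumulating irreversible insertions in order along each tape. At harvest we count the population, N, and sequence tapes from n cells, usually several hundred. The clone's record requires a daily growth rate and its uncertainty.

1. Infer topology and division times jointly. Use SciPhy in BEAST 2 with the origin fixed at T, a separate editing rate for each tape, and unequal insertion probabilities. This lets the model move poorly placed cells. A thousand cells need around two weeks, and a random subset should finish sooner with less precision.

2. Do not save time by re-dating a fixed UPGMA topology with the editing model. This choice matters most, as it can more than double the growth estimate. One unproven explanation is that wrongly grouped cells share few leading edits, so their ancestors must be almost unedited. Divisions then pile up near the start and mimic fast expansion. An independently known topology may be safe to date.

3. If joint inference is too costly, rescale. Build UPGMA from distances that respect edit order, multiply all branches by T/root height, and fit a birth-death-sampling model without altering those times. Note that the interval leaves out tree uncertainty and dates may be early. Early tape saturation or changing editing rates can undermine this route, because distance stops tracking time.

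4. Estimate the sampling fraction, then repeat with it set to n/N for comparison. Imposing the counted value can bias growth, perhaps because capture and filtering are uneven. Treat the estimate as an effective parameter, which may fall well below n/N.

5. Record r = birth rate − death rate, with its interval. The data can identify this difference, although they cannot separate birth, death and sampling.

6. Compare exp(rT) with N and ln(2)/r with the parental line's doubling time. Do both for time-varying models too, since these can reach the right count through impossible early growth. The procedure's growth estimates have had little testing, and errors in iPSCs could differ in size or direction, so investigate any large mismatch before signing off.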